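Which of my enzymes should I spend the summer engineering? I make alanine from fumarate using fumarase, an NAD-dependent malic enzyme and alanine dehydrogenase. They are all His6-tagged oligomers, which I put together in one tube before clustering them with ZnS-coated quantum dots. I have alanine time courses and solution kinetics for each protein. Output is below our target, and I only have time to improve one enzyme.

Rebuild the clusters before choosing, because some of the shortfall may come from combining the proteins first. His6 tags stick to ZnS quickly and tightly, which probably makes addition order determine the neighbors. Premixing generally lands between pathway order, which is best, and reverse order, which is worst. You could spend months compensating for a pipetting choice.

Add fumarase to buffered dots, malic enzyme 10 minutes later, and alanine dehydrogenase 10 minutes after that, mixing gently each time. Also make a batch with the dots divided into thirds, one going in ahead of each enzyme, with 10-minute gaps throughout. That can buy additional flux on quantum dots.

The evidence across labs is mixed, so see for yourself. Compare both with your present preparation and a no-dot control, in triplicate, with the same enzyme concentrations and final incubation and no shaking.

Take the fastest and titrate the dots. Then measure each enzyme's kinetics on particles, since your solution values may no longer apply, and simulate the cascade to adjust ratios. If output still falls short, engineer the enzyme whose improvement raises simulated flux most.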